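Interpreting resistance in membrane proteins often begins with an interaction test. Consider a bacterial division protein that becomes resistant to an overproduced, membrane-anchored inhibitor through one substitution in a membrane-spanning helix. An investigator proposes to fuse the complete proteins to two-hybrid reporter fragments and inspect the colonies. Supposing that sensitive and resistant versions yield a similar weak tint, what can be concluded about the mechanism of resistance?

A full-length two-hybrid colour can remain visibly constant while an association needed for inhibition weakens. In *Bacillus subtilis*, FtsW V204F and P206L both reduce association with YneA's transmembrane segment and eliminate visible septal recruitment of the overexpressed inhibitor, without an apparent change in colour. The tint may be too weak to fade noticeably, or other parts of YneA may sustain the signal.

The investigator should therefore begin with microscopy. The substitution is placed at the native locus, and tagged inhibitor is imaged with an independent division marker in identically induced sensitive and resistant cells. A blot must show intact fusion in similar amounts. Diffuse inhibitor alongside intact rings then indicates failed recruitment.

Next, truncations or domain swaps are used to seek a stable segment that localizes alone, toxic or not. This is tested against both targets, beside full-length and negative controls. The approach works for YneA and is a reasonable first attempt elsewhere.

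If recruitment and segment binding both decline, the investigator should assign resistance to impaired recruitment, and pursue activation or tolerance if recruitment persists.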